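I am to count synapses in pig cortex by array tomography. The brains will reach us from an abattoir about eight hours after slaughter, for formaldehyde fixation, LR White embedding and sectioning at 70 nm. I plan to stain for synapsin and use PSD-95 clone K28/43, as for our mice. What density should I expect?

Antibody penetration is the usual worry, but sections this thin dispose of it. What bothers me is relying on one binding site in tissue with an unfamiliar history. If that site gets covered or changed, abundant material reads as scarce. Amyloid fibrils grown with an amphipol polymer barely light up their reporter dye, possibly because the polymer coats them. Here the hours before fixation might do something comparable to the epitope, and I would wrongly call pig cortex poor in synapses.

K28/43 works in mouse and surgical human cortex but gives almost no specific signal in autopsy cortex, where its siblings work. The reason is unsettled, and in pigs I can only suspect a severe undercount. Before predicting a density, I'll titrate K28/77, K28/74 and K28/37 alongside it on several abattoir brains. If they show puncta beside synapsin through consecutive sections where K28/43 doesn't, I'll switch to the best sibling.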